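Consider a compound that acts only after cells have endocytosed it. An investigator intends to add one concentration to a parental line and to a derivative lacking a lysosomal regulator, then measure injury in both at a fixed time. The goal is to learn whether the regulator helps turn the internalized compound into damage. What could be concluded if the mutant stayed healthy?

Calling the mutant protected would confuse holding little compound with tolerating it. Injury arises in two stages: dose determines load, and load determines damage. In the simplest case, injury = s × a × dose, where a is accumulation per unit dose and s is sensitivity. Equal dosing cancels only the last term, leaving s and a entangled.

TFEB/TFE3 knockout fibroblasts, for example, can accumulate less material than wild type. If reduced entry is responsible, their apparent tolerance of a lipid is a delivery failure. Reports from different groups conflict, and other regulators may behave differently, so measure the load yourself.

At the endpoint, subtract vehicle from treated cargo content, each per milligram of protein. Run dextran alongside, but decide from the cargo. Equal loads justify the original design. If the mutant holds less, try a dose and time series with matched vehicles, reaching higher for the mutant. Failing overlap, try another route or loading before depletion.

The investigator should judge sensitivity only from conditions in which both lines carry the same load.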